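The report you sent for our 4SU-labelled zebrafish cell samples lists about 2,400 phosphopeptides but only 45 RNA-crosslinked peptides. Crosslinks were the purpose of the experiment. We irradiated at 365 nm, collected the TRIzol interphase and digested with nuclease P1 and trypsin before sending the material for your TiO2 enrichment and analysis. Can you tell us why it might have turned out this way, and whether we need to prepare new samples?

The likeliest explanation is that phosphopeptides crowded out the crosslinks. TiO2 captures both, and the TRIzol interphase retains considerable uncrosslinked protein. Low 4SU incorporation or UV dose may also have contributed.

Please hold off on new samples. We should first confirm that our search covered the 4SU adducts, including the single nucleotide with two phosphates, minus H2S (+385.9916 Da). This is easily omitted because P1 leaves monophosphates, yet it can be the commonest form. We should also look for unassigned spectra with RNA marker ions. If material remains, we can trial lambda phosphatase, which dephosphorylates peptides but largely spares nucleotides, and repeat enrichment on an aliquot. This also helps distinguish diphosphate adducts from phosphopeptides carrying a monophosphate adduct, which weigh the same.

If neither helps, new samples will be needed. Check 4SU incorporation by biotinylation and dot blot, repeat the phase separation three times, and dephosphorylate before P1 digestion. Silica purification of RNA-linked peptides before P1 also removes phosphopeptides well. Please include a no-UV control and send us your labelling conditions and UV dose.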